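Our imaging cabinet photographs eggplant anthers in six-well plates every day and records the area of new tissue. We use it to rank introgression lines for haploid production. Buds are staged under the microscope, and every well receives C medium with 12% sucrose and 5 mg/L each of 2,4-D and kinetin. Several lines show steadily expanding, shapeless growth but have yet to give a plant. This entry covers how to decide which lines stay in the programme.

Screen on a second medium before dropping any line. A ranking on C medium alone can reject lines that would form embryos on another recipe.

1. Keep selecting anthers rich in vacuolate microspores, since wrongly staged anthers can fail on either medium.
2. Chill buds for 24 hours at 4 °C and surface-sterilise them. Treat all alike so that only the medium differs.
3. Fill half the wells with C medium and half with 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. This auxin-free recipe can give direct embryos in callusing lines.
4. Plate three replicates of 15 anthers per line and medium, because evidence for the switch covers only one family.
5. Induce for eight days in darkness at 35 °C, then give 25 °C and 16 hours of diffuse light daily, subculturing on R regeneration medium every 15 days.
6. Count embryos and callus separately at one month and again at two, because tissue area rewards both.
7. Rank each line on its better medium, and check regenerants by flow cytometry and markers to exclude somatic origin.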